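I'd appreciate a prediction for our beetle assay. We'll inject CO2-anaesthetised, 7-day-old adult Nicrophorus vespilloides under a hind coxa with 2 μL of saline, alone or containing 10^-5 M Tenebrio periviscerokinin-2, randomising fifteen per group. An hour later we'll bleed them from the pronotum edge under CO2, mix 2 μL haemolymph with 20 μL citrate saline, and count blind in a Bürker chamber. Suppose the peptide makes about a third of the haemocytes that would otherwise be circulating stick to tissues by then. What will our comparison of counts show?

The peptide group should average about a third fewer circulating haemocytes than the saline group. Bleeding samples the cells suspended in haemolymph, so those stuck to tissues stay behind. For every 9,000 cells per microlitre in controls, for example, you would expect about 6,000 after peptide. Both groups' samples are diluted elevenfold in citrate saline, so multiply the chamber concentrations by eleven to recover the haemolymph values.

Wounding and CO2 can shift haemocyte numbers, and 2 μL of saline will somewhat dilute a haemolymph volume of roughly a few tens of microlitres. To distort your comparison, though, these effects would have to differ between groups. Your randomised controls receive the same puncture, volume, anaesthesia and waiting time, so their count already includes all of them. If the procedure lowered counts to 90% of the untouched level, the peptide group would sit at 60%, which is still a third below the controls.

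Individual counts will probably overlap, because beetles vary considerably. As a rough guide, if the standard deviation is 30% of the control mean, fifteen per group gives a standard error for the difference of about 11% of that mean. Your expected drop is then about three standard errors and would usually be detected, although greater scatter would make significance less certain. Expect a peptide-to-saline ratio near 0.67, and report it with its confidence interval, treating each beetle as one replicate.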